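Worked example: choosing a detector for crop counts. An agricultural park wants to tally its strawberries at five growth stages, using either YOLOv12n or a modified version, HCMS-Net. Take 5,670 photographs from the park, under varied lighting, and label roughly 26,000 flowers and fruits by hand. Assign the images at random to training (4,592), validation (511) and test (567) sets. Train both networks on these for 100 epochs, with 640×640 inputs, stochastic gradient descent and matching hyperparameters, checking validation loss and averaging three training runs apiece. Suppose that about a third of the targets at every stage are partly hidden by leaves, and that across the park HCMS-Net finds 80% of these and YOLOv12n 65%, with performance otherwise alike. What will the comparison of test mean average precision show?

I'll start with how much evidence the test set holds. It has a tenth of the photographs, so roughly 2,600 targets, of which about 870 are partly hidden. HCMS-Net should find around 695 of those and YOLOv12n around 565. That is 130 extra detections, or five percentage points of overall recall.

Could an unlucky split create or erase a gap that size? Treating the two detection rates as independent, I get a standard error of roughly two points on their 15-point difference for hidden targets. Fruits in one photograph share lighting and foliage, which might push that towards three. However, both networks face the same images, so much of the variation in difficulty cancels. The advantage is therefore around five to seven times the sampling noise. Averaging training runs doesn't remove split noise, but there is too little of it to threaten the ranking.

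I also wonder whether the metric could saturate or dilute the gain. Even if it found every exposed target, YOLOv12n would reach only about 88% recall, against 93% for HCMS-Net, so there is room to improve. Mean average precision weights the five stages equally, but a third of the targets are hidden at every stage, so each should benefit. With false positives and box placement otherwise alike, the extra detections extend each precision–recall curve, adding an area of about 0.05 times the precision over that stretch.

I expect HCMS-Net to show clearly higher test mean average precision, by roughly four to five points at an overlap threshold of 0.5, and probably somewhat less when averaged over stricter thresholds. That reflects a real advantage on leaf-covered flowers and fruit in this park, and makes it the better choice for the counts.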